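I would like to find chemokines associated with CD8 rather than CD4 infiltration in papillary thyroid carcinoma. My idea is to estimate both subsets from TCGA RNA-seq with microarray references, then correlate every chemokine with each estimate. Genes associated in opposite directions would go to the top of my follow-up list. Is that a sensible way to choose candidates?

Correlate the two T-cell estimates with each other before screening any chemokines. In thyroid carcinoma, least squares on these inputs makes them anticorrelated despite ordinary reference trimming. A chemokine tracking one estimate could then appear to oppose the other, which is exactly what your ranking rewards. The likeliest explanation is that a handful of very highly expressed tumor genes dominate squared error and push signal between the similar references.

Treat a Pearson correlation of -0.3 or less as a fitting artifact. Take the most expressed remaining signature gene in each tumor, delete that entire set from every tumor and reference, and rerun the nonnegative fit. Keep going until the correlation is above -0.3. Save the deleted genes and both correlations for your report, and verify that you still have markers separating CD4 from CD8.

This gives you a workable fit, though it has not been shown to give a more accurate one. Real subset differences may leave with those genes, and the final correlation proves nothing because you stopped on it. Since your shortlist depends on separating the subsets, check both estimates against staining before committing to subset-specific candidates.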